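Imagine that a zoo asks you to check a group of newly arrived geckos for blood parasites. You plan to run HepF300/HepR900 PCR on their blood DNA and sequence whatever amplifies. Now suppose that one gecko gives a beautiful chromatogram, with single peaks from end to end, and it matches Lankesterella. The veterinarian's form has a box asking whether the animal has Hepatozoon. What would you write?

You can't write "no". In Podarcis wall lizards, where the evidence amounts to a few co-infections, an animal with Hepatozoon can give a spotless read of an eimeriorinid such as Lankesterella. Carry that lesson over to your gecko. Write "eimeriorinid present, Hepatozoon undetermined", and retest the extract by melt-curve qPCR with JM4_F/JM5_R, alongside a blank and a known positive. Find the Hepatozoon peak, around 81°C, using your own standard, because mere amplification could be Lankesterella. If the gecko shows that peak, report both parasites. If it doesn't and your controls worked, report Hepatozoon as "not detected".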